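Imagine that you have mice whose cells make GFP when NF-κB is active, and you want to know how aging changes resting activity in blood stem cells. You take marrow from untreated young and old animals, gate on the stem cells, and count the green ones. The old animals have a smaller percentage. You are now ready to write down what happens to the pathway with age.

Signaling may actually have risen. Your reporter may miss weak, persistent activity, and strongly activated old cells may differentiate and escape your gate.

So let endogenous measurements in fresh cells decide. Measure phospho-p65 at Ser536 in pooled lineage-negative, Sca-1+, c-Kit+ cells, which we call LSK cells. In stem cells, measure Il6 mRNA and surface IL-6R and TLR4. You can claim a decline only if these fall too.

Then examine the reporter. Score multipotent progenitors separately, because a shortage of green cells confined to old stem cells fits selective exit. Culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction suggests silencing or impaired signaling.

Finally, sort green and dark stem cells at both ages, plate 500 of each in methylcellulose, and replate 5,000 cells twelve days later. The deficit is one minus the ratio of secondary colonies, green over dark. Higher endogenous signals, intact induction and a larger deficit with age support loss of activated cells. The evidence is limited to one reporter line, though, and proof would take fate tracing.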